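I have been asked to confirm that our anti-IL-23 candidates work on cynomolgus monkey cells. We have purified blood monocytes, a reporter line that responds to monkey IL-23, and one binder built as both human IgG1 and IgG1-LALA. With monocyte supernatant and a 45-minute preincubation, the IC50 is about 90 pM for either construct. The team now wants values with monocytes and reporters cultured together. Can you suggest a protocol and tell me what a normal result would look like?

A reasonable expectation is that IgG1 stays around 90 pM while LALA rises to roughly 900 pM. Tell the team beforehand, so that nobody mistakes the weaker curve for poor recognition of monkey cytokine.

Preincubation is probably the easier test. Once monocytes are secreting next to the reporters, antibody has to compete with receptors for each new molecule. LALA bears that cost in full. IgG1 can sit on monocyte CD64 and catch IL-23 as it leaves, which appears to restore its original potency without exceeding it.

I would work in this order.

1. Keep a preincubated supernatant titration in every run as that animal's baseline.
2. Prime monocytes overnight with 10 ng/mL IFNγ active on macaque cells. Check CD64 expression and binding of your human IgG1.
3. Try 250,000 monocytes with 20,000 reporters per well in 96-well plates, stimulating with 8 µg/mL R848. Sample antibody-free wells on either side of 16 hours to find the peak.
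4. Allow for a LALA IC50 of 450-1,800 pM. A hundredfold margin puts the first of twelve threefold dilutions at 180 nM.
5. Deliver antibody and R848 at the same time, then measure at your chosen peak.
6. Use four-parameter fits, make sure each curve flattens at both ends, and average IC50s on the log scale. Present both shifts from baseline together with the between-construct ratio.
7. Check that the Fc change matters only when monocytes are present. Add IL-23 qPCR to look for altered production, plus CD64-blocked wells, where IgG1 should behave more like LALA if my explanation holds.

The forecast comes from thin evidence in one human cell line, so let your first plate refine it. Use bovine serum initially, since monkey or human IgG could occupy CD64 and reduce the gap. A difference in these wells would not establish a benefit in animals or patients.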